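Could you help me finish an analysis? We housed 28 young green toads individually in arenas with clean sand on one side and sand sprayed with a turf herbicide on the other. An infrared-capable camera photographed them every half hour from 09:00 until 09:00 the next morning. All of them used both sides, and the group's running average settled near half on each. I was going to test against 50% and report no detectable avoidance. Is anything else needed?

Your plan is sound. An even split can mislead when observation ends after an hour or so, because toads may not yet have moved or chosen where to rest. Your photographs span a full day and night, so that concern does not apply. The visits to both sides and the settled average support going ahead.

Discard positions in the boundary strip, which would be about 2.5 cm wide in a 20 cm arena. For each toad, calculate 100 × treated positions / (treated positions + clean positions). Compare the 28 percentages with 50% using a Wilcoxon signed-rank test, and give the estimate with its confidence interval. The toad is the replicate, so do not pool photographs across animals.

Half-hourly pictures give nearly the same mean as continuous tracking, at some cost in power for borderline effects. You have no reason to repeat the work with video.

If the test is not significant, report that no avoidance was detected over 24 hours on sprayed sand. Your interval shows how much of a preference over that day remains compatible with the data.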